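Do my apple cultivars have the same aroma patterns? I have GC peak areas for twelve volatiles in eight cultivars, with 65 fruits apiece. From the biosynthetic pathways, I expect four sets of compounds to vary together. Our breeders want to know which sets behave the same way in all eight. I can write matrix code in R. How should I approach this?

Most people would run eight PCAs, rotate them toward each other, and accept matches with Tucker congruence of at least .95. Unfortunately, separately estimated loadings contain separate errors and can stay mixed after rotation. Perfectly shared patterns frequently fail, so getting .90 would tell you little.

Make sharing a constraint and measure its price instead. Convert volatiles to z-scores within cultivar. Give each cultivar a four-column loading matrix L, with s columns of its own and the remainder common to everyone. Initialize the common columns by pooled PCA and the others from residuals.

For each cultivar's table X, decompose XL = UDVᵀ with `svd` and use √65·UVᵀ as scores. Regress the stacked data on the common scores and each cultivar's data on its private scores to update L. Loop until convergence.

Record explained variance R(s) for s = 0 to 4 and maximize [R(s)−R(s−1)]/[R(s+1)−R(s)], judging the endpoints from a plot. Give the breeders the common columns, rotated on their own.

Lookalike patterns can be merged by mistake, so compare adjacent values of s and several starts.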